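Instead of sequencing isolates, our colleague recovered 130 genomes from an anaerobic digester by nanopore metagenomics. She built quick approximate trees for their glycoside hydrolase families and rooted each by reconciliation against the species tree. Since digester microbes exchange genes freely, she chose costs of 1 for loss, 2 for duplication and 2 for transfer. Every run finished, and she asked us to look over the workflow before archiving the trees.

The rooting should be redone. Frequent exchange does not justify cheap transfers, and costs of 1/2/5 locate roots better than 1/2/2 or 1/2/3. Even then, approximate trees mislead reconciliation, and abundant transfer forces its roots toward the leaves, however the genomes were obtained.

She should first apply minimal ancestor deviation, which picks the most clocklike root from branch lengths, and then reconcile to count transfers. Only families at or below roughly 0.05 transfers per leaf should be rerooted at 1/2/5. The others should keep their branch-length roots, with caution where rates vary greatly.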